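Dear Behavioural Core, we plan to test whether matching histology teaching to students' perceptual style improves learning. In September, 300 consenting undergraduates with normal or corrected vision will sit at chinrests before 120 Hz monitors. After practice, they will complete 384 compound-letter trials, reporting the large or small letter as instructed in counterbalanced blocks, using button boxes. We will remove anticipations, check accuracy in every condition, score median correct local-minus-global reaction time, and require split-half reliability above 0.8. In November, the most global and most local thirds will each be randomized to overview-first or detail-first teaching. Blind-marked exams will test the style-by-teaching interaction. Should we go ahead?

A compound-letter score reflects the apparatus and procedure as well as the student. Visual angle affects the global advantage, but chinrests hold viewing distance steady. The monitors and button boxes add little timing error relative to the expected differences. Blocked instructions encourage attention to linger at one level, and although counterbalancing protects the group average, block order can still shift an individual's score. Accuracy checks and removal of anticipations deal reasonably with guessing.

Subtracting two correlated reaction times often leaves a noisy measure, but 384 trials and the split-half requirement address that problem within the session. Selecting extreme thirds produces some regression towards the mean, although randomizing teaching within each third prevents this from manufacturing an interaction.

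The wait from September to November is less innocent. Both halves of a single session share the student's mood, sleep, strategy and block order. Those temporary influences can produce excellent split-half agreement without identifying a lasting style. The design needs students classified as global or local in September to remain so during teaching, and nothing yet tests that. If the correlation across two months were 0.4, as a rough illustration, the selected groups would retain only about two fifths of their apparent separation. With about fifty students in each combination of style and teaching, a real matching benefit could easily disappear. A null result would then leave it unclear whether matching was ineffective or the labels had expired.

The study should proceed with one change: repeat the task shortly before the November randomization, and make the teaching trial conditional on a preset level of agreement between sessions, roughly 0.7, with thirds drawn from the averaged scores. Poor agreement would mean that this measure cannot support the matching test. The amount of drift is uncertain, but it is very clear that split-half reliability alone cannot exclude it.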